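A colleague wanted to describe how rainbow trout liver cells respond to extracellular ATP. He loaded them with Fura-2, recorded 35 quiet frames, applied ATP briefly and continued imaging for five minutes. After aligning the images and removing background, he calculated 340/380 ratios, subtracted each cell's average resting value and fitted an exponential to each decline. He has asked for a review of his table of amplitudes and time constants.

Subtracting a fixed resting value is customary, but it trusts the ratio to cancel dye fading. That fails whenever one wavelength's signal decays faster than the other's. A sinking ratio shrinks peaks and shortens apparent recovery, while a climbing ratio does the reverse. The table cannot show whether either occurred.

He should return to the traces and fit D(t) = a·exp(−bt) to the average of the cell-covered field, using only the 35 frames before ATP and leaving the sign of b unconstrained. Pinning the curve to the end of the recording would be a mistake, because cells often have not fully recovered by then.

With D extended over all frames, each cell's ratio R becomes R(t)·D(0)/D(t). He can then recalculate and subtract its resting mean, rejecting values outside two standard deviations, and redo the peak measurements and decay fits.

Before accepting the revised table, I would want to see level traces from cells that ignored ATP. Long time constants in dim or weakly responding cells would still deserve caution, because noise can dominate them.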